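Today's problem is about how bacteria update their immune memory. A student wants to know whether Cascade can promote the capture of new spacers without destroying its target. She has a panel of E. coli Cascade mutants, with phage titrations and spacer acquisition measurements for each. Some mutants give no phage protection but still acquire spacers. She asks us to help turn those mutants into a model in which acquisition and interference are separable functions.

Her whole model depends on those mutants having no interference, and her titrations cannot establish that. A plaque builds over many infection cycles, which presumably swamp a feeble defence. A transformant depends on a plasmid establishing itself in one cell. So weak activity can show against plasmids alone, even though the parent's effect on phage is much larger.

Before modelling, she should induce cas and guide expression and then make competent cells from each mutant, the parent and a no-spacer strain, in at least three independent batches. Separate aliquots receive about 10 ng of empty vector, a protospacer plasmid with a functional PAM, or its seed-mismatch escape version.

For each batch, she takes log10(empty/target) of the colonies per microgram and subtracts the no-spacer value. The parent should score near 2, and escape should match empty.

Any reproducible, target-specific reduction disqualifies a mutant as evidence of separation. She can call interference undetectable if the confidence interval includes zero and excludes about 0.5, an unvalidated working margin. Support for the sensitivity advantage is narrow, so she should include a known weakened mutant.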